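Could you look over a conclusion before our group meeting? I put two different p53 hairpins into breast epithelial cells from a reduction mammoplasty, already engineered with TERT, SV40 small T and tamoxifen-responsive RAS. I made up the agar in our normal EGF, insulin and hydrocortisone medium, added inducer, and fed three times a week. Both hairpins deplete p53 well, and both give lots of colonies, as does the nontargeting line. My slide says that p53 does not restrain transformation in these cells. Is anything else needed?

That slide could be presenting a false negative. With those three supplements always available, cells can form colonies despite working p53, leaving little room for either hairpin to show an effect. More replicates in that medium would have the same weakness.

Repeat all three lines on two schedules, each with uninduced wells. Keep your present schedule as one. For the other, expand without inducer, rinse away the growth medium, and leave EGF, insulin and hydrocortisone out of the bottom agar, top agar and overlay. Put inducer in all three, so that RAS is active during the deprivation. On day 3, resume complete feeds with fresh inducer, matching volumes across wells. Score around day 21.

If nontargeting colonies become scarce while both hairpin lines grow well, retitle the slide "Colony formation after transient supplement deprivation depends on p53 status." Check RAS activation and survival in deprived adherent cultures, because better stress tolerance could contribute.

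This timing rests on one cell system. If controls stay high, look for pituitary extract or serum and try a longer gap before dismissing p53.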